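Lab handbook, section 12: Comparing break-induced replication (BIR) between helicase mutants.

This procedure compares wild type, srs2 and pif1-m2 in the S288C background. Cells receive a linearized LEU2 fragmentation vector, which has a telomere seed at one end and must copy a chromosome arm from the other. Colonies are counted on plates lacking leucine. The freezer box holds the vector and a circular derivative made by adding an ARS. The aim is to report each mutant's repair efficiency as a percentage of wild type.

The usual approach divides by colonies from the circular derivative, but that circle keeps the seed and can give no pif1-m2 transformants. The ratio then becomes undefined, or inflated if a few colonies appear.

1. Use pRS315 as the competence control, because it is a CEN/ARS LEU2 plasmid without telomeric sequence.
2. Split each competent preparation, giving one portion 100 ng of pRS315 and another 100 ng of linear vector, so that both counts reflect the same cells.
3. Choose dilutions from a pilot, since pRS315 may give more colonies than the old circle even in wild type.
4. Inspect raw control counts, because ratios conceal a weak denominator.
5. Calculate (linear colonies / fraction plated) / (pRS315 colonies / fraction plated), then express this as a percentage of the wild-type ratio.
6. Measure every strain, including wild type, this way in at least three independent experiments. A better-transforming control lowers every ratio, so older values are not comparable.

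The failure is documented for one vector, with its mechanism untested. Include both circles in the pilot to check ours.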